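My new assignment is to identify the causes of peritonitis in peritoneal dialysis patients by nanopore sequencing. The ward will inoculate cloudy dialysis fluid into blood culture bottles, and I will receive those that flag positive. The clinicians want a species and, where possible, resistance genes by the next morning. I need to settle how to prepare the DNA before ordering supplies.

Cloudy fluid is full of white cells, so my instinct is to remove human DNA. But I will be sampling after growth. In positive cultures of blood, microbes typically supply most of the DNA, and total host removal would bring only about 60% more microbial sequence. The MolYsis and QIAamp DNA Microbiome depletion kits have even turned such broth into impure DNA with no usable nanopore reads, though I cannot say how many laboratories that affects.

Dialysis fluid could have a different human share, so I need to measure it. I will extract 1–1.5 mL of untreated broth from several bottles with QIAamp BiOstic Bacteremia, pool as I normally would, and count and remove human reads computationally. For resistance genes I want about 25-fold coverage by morning.

A microbial majority or timely coverage means no depletion. If both are missing, I will barcode pure depleted and direct extracts from the same bottles and run equal amounts on a spare flow cell, switching only if pores survive and microbial bases increase. My first order will be BiOstic.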